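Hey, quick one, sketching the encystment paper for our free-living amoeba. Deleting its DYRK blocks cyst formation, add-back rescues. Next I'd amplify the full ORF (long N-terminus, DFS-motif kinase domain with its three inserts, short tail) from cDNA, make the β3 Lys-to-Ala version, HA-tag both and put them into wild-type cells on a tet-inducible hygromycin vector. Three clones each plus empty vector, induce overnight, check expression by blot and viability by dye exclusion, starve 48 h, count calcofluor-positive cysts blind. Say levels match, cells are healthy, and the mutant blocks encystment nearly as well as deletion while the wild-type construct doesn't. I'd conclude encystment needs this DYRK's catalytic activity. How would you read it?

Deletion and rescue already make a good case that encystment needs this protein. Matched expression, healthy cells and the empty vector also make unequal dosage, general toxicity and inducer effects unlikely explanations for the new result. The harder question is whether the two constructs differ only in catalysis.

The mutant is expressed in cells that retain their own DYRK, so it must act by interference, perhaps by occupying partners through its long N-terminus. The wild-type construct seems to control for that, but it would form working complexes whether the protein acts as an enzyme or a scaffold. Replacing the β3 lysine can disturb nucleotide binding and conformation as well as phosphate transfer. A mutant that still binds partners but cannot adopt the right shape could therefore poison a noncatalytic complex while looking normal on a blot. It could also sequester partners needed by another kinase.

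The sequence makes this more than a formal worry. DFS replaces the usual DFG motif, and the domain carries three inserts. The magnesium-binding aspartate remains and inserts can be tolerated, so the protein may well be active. If it is, what shows that replacing the lysine switches it off? That expectation comes from conventional kinases, and a remodelled core may position ATP well enough without the lysine to keep substantial activity. The sequence cannot say how much, and neither can the cyst count. A partly active protein that traps partners could block encystment as strongly as a dead one. The lysine mutant therefore cannot define background in a kinase assay, and even rescue by it would not show that catalysis is dispensable.

The result supports dominant interference, but the catalytic claim should wait for two additions. First, purify wild type, the lysine mutant, a catalytic Asp-to-Asn mutant and an activation-loop Tyr-to-Phe mutant, and assay equal amounts under linear conditions beside a mock purification, with enough replication to resolve a twofold difference. Second, put a stable mutant that measures near background into the deletion strain at near-native levels, which reduces the risk of partner trapping. If wild type rescues and that verified inactive mutant does not, a catalytic requirement is well supported.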